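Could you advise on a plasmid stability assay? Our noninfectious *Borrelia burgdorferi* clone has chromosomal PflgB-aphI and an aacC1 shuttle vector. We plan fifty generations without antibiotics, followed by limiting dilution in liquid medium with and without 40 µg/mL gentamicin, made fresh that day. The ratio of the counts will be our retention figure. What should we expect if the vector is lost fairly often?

Degraded antibiotic is the obvious concern, but your fresh preparation covers that.

You are, though, inferring that something is present from a signal that the host might supply unaided. Laboratory strains can harbour more than their labels admit, and the surplus gets attributed to the thing under test. One standard wheat deletion line still yields markers from its supposedly missing segment, perhaps because that DNA moved elsewhere, and so misleads mappers.

In your assay, cells that have shed the vector can still give the signal, which is growth. Expect retention to look too high, possibly near complete, even for an unstable plasmid.

The reason is that PflgB-aphI can raise gentamicin's minimum inhibitory concentration from 20 to about 80 µg/mL. Weak action of its enzyme on gentamicin is plausible but unproven. Use at least 80 µg/mL, both to introduce the vector and to score it. Beforehand, check that your dose suppresses the vector-free, kanamycin-marked parent for the full incubation. Cells with aacC1 tolerate 640 µg/mL, so you have room to go higher.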